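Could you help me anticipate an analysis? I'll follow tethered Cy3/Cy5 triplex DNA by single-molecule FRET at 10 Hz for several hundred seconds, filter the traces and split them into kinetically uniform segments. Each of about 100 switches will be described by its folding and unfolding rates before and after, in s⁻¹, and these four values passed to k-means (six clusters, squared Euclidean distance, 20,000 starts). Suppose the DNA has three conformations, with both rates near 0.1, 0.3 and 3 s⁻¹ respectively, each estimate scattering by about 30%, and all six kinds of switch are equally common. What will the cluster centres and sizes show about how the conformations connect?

What matters here is how squared Euclidean distance treats rates whose errors grow with their size. Call the conformations slow, medium and fast. Their scatter is about 0.03, 0.09 and 0.9 s⁻¹, while slow and medium are only 0.2 s⁻¹ apart. The noise in the fast state is thus over four times the real separation you need to resolve.

We can check whether that is enough to change the clustering. You have about 17 switches of each kind. Merging slow-to-medium with medium-to-slow adds only roughly 1.3 to the sum of squares, and merging slow-to-fast with medium-to-fast adds about 0.7. By contrast, splitting the 33 or so switches into the fast state along one noisy coordinate saves roughly 17. K-means will therefore merge real classes and spend the spare clusters dividing noise. Your 20,000 starts will just find that misleading optimum more reliably. Sampling at 10 Hz may also miss some fast dwells, but a modest bias in those rates would not alter this imbalance.

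Expect one cluster of about 33 switches centred near 0.2 s⁻¹ in all four coordinates, containing both directions of slow-medium exchange and looking like no change at all. The other five will divide the switches into and out of the fast state, probably three for one direction and two for the other, with roughly 11 to 17 members each. Their slow ends will sit near 0.2 s⁻¹ and their fast ends at various values around 2 to 4 s⁻¹. This would falsely suggest one slow conformation connected asymmetrically to several fast ones.

Cluster the logarithms of the rates instead. The scatter is then about 0.3 everywhere in natural log units, against separations of 1.1 and 2.3 per coordinate, so you should recover six clusters of about 17, showing all three conformations interconverting in both directions.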